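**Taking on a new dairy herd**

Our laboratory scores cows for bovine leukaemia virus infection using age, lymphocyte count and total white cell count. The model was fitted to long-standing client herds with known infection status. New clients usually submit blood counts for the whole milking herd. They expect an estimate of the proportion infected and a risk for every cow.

1. **Exclude ages absent from training.** Rescaling cannot rescue poor ranking.

2. **Measure prevalence by serology on randomly chosen cows.** This step matters most. Allow about 100 animals for ±10 percentage points. Expectation-maximisation and confusion-matrix inversion can mistake unrelated herd differences in white cells for infection, even when counts look familiar.

3. **Mark interim reports as uncalibrated.** The mean score leans towards training prevalence, so check whether your advice changes across plausible prevalences.

4. **Rescale each cow's odds.** Multiply by [π/(1 − π)]/[t/(1 − t)], where π is measured prevalence and t is training prevalence. This replaces the old baseline risk. Probability is then odds/(1 + odds).

5. **Compare calibration and deviance before and after, preferably on other tested cows.** Correct prevalence may not suffice. Refit the intercept and slope on the original log odds if necessary.

6. **Set a herd-specific cutoff.** Borrowed cutoffs can unbalance sensitivity and specificity.

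7. **File score-based estimates beside the serology.** These precautions derive from human dengue models, so we need our own check of the errors in cattle.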